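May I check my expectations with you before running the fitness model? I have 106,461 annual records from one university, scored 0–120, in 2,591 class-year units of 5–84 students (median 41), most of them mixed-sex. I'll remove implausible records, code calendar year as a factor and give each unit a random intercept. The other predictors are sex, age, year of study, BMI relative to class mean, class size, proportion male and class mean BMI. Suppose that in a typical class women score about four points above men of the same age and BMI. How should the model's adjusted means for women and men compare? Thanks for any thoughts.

I start by asking whether the model makes the same comparison as your supposition, between women and men of the same age and BMI in the same class. Relative BMI and class mean BMI together fix a student's own BMI, so that matches. Including proportion male separates the within-class sex difference from any tendency of male-heavy classes to score differently, so that matches too.

Next I wonder whether sex and proportion male overlap so much that information runs short. That would require nearly all classes to be single-sex, whereas most of yours are mixed. Taking a rough residual standard deviation of ten points, a balanced class of 41 estimates the gap with a standard error of about three points. Some 2,000 such classes bring that down to about 0.07. Even if uneven sex ratios and repeated records from the same students tripled it, I would be setting 0.2 against a difference of four. The smallest units simply contribute less.

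I also consider whether the score could saturate. Compression would require many students near 120, which seems unlikely for a general university population, and your four points are already expressed on the observed scale.

That leaves how the means are calculated. If I gave women and men their own typical BMIs and class compositions, the gap could move. For example, a five-point effect across the full range of proportion male, with the sexes differing by 0.2 on that variable, would shift it by one point. Standard adjusted means hold these covariates at common values, so this affects the raw comparison and drops out of the adjusted one.

I would expect the adjusted mean for women to be about four points above that for men, with a male coefficient near −4 if women are the reference. Use the same covariate values and calendar-year weights for both sexes, and run the model as planned.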